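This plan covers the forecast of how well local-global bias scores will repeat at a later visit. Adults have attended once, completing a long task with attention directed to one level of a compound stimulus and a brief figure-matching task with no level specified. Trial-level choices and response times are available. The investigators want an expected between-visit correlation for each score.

Forecasts will follow task design: 0.3-0.4 for directed bias and, tentatively, 0.6-0.7 for matching preference and single-match response-time bias. We will not apply a common discount to split-half values. Directed bias shifts much more between days, so doing that could invert the ranking. Each split-half h will be reported as 2h/(1+h) with a participant-bootstrap interval, but the brief task's estimate is too noisy to limit its forecast. Because support for the matching response-time figure is sparse, a second visit will test it before we commit to a score.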